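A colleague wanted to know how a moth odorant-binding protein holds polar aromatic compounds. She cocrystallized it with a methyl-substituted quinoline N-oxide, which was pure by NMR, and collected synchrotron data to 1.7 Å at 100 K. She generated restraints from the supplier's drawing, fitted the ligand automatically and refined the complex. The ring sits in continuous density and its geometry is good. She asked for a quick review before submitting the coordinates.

The model is not ready, because nothing in this procedure tested where the oxygen is. In a quinoline N-oxide it can migrate from nitrogen to a ring carbon, apparently during X-ray exposure and even in a cold crystal. The likeliest product is the 2-quinolone. Her NMR describes the material before crystallization, and the wrong isomer can fit well because only one non-hydrogen atom moves, by about 2.6 Å.

She should first remove the ligand and the pocket waters and calculate a simulated-annealing omit map. The fused outline and the methyl group will help her orient the ring and exclude a flipped pose. Then comes the deciding step, which is to see which ring atom the oxygen density joins. In the difference map from her N-oxide refinement, a negative peak on oxygen together with a positive peak 1.2–1.4 Å from a neighboring carbon suggests migration. The negative peak by itself suggests loss.

If migration looks possible, she should refine both isomers identically, each with its own restraints, using about 1.30 Å for N–O and 1.24 Å for the lactam C=O. She should judge them by local residual peaks, the oxygen's B-factor relative to the ring, and hydrogen-bond partners, since the quinolone nitrogen is a donor. R-free will barely respond. A mixture is justified only by density at both sites.

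Maps from early and late frames, if complete enough, can test the cause. Growth with dose implicates the beam, while no change leaves the cause open. Chromatography of unexposed crystals may help, but intact mass cannot separate isomers.

She should deposit whichever species the density supports, under its own chemical definition, and report what was added as well as what was modeled. Evidence for this reaction in crystals is sparse, so her N-oxide may well be intact. If the map is ambiguous, she should keep it and say so.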